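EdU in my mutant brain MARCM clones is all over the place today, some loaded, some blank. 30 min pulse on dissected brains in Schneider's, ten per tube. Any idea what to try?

My first bet is uneven access, since ten brains in a tube tend to clump. Check the GFP-negative neuroblasts beside each blank clone.

If they're blank too, it's technical. Use three or four brains per well in about 500 µl of room-temperature Schneider's with 10 to 20 µM EdU, rock gently, and start within 15 minutes of dissection. After fixing, permeabilize in 0.5% Triton for 20 to 30 minutes and use freshly made click mix, again with rocking.

If the neighbors are labeled, the assay worked. Thirty minutes only catches cells in S phase, so small or slow clones can be blank. Compare with control clones, stain for Deadpan to see whether the neuroblast is still there, and try a two-hour pulse to help separate slow cycling from arrest. If the split persists, stain for your gene product to check that the loaded clones are mutant, since central brain neuroblasts can silence tub-GAL80 and turn green while still heterozygous.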